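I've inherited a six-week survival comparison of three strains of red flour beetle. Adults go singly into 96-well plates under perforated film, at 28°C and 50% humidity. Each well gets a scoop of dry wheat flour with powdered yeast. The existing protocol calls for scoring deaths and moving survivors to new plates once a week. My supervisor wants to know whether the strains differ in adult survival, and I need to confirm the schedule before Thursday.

Is there any reason to change plates more often? I know of one for fruit flies sealed over moist food. Water from the food condenses on the walls, the drops merge, and flies appear to die in them. Since some strains cope better than others, weekly changes can produce a false lifespan difference. In that setting I would transfer every 2–3 days, and I wouldn't count on larger wells.

These beetles, though, live in dry flour. There is no wet gel to supply the droplets, and the wells are vented to air that is far from saturation. Tripling the transfers would only add handling and work.

The weekly schedule stands. I'll spread all three strains across every plate so that strain and plate are not confounded. Each week I'll touch motionless beetles with a brush to confirm death, then move survivors to matching positions in fresh flour. I'll record each death as falling between two inspections, and censor escapees and those alive at week six. Then I'll compare the survival curves as planned, allowing for plate. I can confirm the protocol today.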